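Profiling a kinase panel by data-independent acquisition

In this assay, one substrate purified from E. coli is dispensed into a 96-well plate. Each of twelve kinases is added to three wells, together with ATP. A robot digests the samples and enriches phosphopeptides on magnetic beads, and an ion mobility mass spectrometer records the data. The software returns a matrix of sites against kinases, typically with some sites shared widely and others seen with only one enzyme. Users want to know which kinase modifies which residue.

Every well in this layout contains a kinase, so nothing shows what the substrate yields alone. Bacterial preparations can give phosphosites without added enzyme. Persistent background then looks like a shared target, while intermittent background can look specific to one kinase.

1. Reserve at least three wells for the same substrate batch with ATP and no kinase. This is the essential step. Findings on background are inconsistent across laboratories, so use these wells to measure yours instead of borrowing a list of suspect residues.

2. Add equal β-casein to every well before digestion, and apply the same robot programme, acquisition and search throughout. An unenriched control would hide traces that the beads concentrate. Acquire controls first and place blanks between kinases to limit carryover.

3. Tabulate detections by site and condition, combining all covering peptides. Interpret absences cautiously: a site with detection probability p is missed in n independent wells with probability (1 − p)^n, or about 30% for three wells when p is one third.

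4. Extract peak areas in every well, including those with empty matrix entries, and normalise to casein. Compare each kinase-to-control ratio with the replicate spread. Identification confidence cannot replace this, because it says nothing about who added the phosphate.

5. Score a site as kinase-dependent when it is reproducible with that enzyme and absent from controls. Treat an apparent increase over existing signal as possible until quantitatively confirmed, and leave unchanged sites unattributed. Keep the control columns in the published matrix. If they contain no signal, reproducible sites can be assigned directly to each kinase preparation.

6. Verify key pairings by radiolabelled ATP incorporation into wild-type and alanine-substituted substrate, which measures new phosphate only. Include substrate alone and kinase alone. Use inactive kinase to expose contaminating activity and ATP-free wells to reveal phosphate already present.

7. Examine coverage gaps by another technique, since undetected residues may still be targets. Obtain occupancies before claiming preferences, and cellular evidence before claiming a pathway.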